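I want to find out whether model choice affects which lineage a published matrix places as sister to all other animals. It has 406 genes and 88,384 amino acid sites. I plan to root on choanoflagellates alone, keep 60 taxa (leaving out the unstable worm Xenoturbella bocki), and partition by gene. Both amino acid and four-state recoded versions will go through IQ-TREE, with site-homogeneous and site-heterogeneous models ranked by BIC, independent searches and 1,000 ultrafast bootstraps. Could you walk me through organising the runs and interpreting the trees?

Let's start with what the models assume. Standard matrices such as LG average over many proteins and give every site in a partition the same amino acid preferences. Across animal history, constrained sites repeatedly revisit a few residues, and these models can mistake that convergence for ancestry. Profile mixtures address this, so our comparison is well aimed.

Do mixtures have enough material here? Our genes average about 218 sites, too few to learn dozens of profiles. However, C10–C60 supply pretrained profiles, and BIC penalises any weights we estimate. Those profiles describe twenty states, so for recoded data we sum their frequencies within each of the four groups and supply custom models.

We might also wonder whether dropping Xenoturbella moves the root. To do so, it would need to substantially change the inferred states near the sponge, comb jelly and outgroup branches. It is one tip nested with the bilaterians and breaks none of those branches, so that is unlikely. It is also absent from every run, so it cannot explain differences between models.

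We can therefore proceed with the same 60 taxa and gene boundaries throughout. For each coding, we run one analysis restricted to homogeneous models and another allowing mixtures, recording which genes select them. We use linked branch lengths with gene-specific rates (-p), several seeds and -B 1000, keeping the best-likelihood tree. We compare BIC only within a coding, since recoding changes the data. After rooting on choanoflagellates, we read support for all animals except sponges against all animals except comb jellies, treating about 95% as strong. A supported switch within one coding shows model dependence, while falling support shows that confidence depends on the model. A change seen only after recoding could reflect reduced bias or lost information, and agreement throughout shows robustness to the models tested on this matrix.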